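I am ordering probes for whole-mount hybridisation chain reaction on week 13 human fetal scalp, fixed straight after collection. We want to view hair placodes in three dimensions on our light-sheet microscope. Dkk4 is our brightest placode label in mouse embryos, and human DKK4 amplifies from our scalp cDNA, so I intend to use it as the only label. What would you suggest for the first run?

Native human fetal placodes contain too little DKK4 for dependable imaging, even when PCR finds it, and changing microscopes is unlikely to help. Label them with EDAR or SHH, and expect a separate DKK4 channel to be dark. Evidence is limited, so verify this in your whole mounts. Incubate live scalp for around 20 hours with WNT3A (250 ng/mL) and RSPO2 (500 ng/mL), which should give much more signal than vehicle culture. If it does, dark native placodes mean that DKK4 is below detection. If not, check your probes and stimulation first.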